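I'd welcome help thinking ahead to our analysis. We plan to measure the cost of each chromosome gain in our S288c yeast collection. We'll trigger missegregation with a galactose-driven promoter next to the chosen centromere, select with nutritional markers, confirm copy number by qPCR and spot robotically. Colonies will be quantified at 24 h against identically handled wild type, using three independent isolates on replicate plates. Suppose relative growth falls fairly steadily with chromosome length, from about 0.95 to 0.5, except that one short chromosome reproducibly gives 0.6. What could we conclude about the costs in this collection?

Colony size at 24 hours reflects inoculum, lag and growth rate. If extra chromosomes cost nothing, identically handled strains should sit near 1. A shared effect of galactose or the markers might offset them all, but would hardly produce a gradient with chromosome length.

Background could shape that gradient, particularly through SSD1, since defective alleles make aneuploidy much more costly in strains such as W303. S288c has functional SSD1, however, and your question concerns this collection, so background limits generalization without undermining the measurement.

The short outlier could carry an unnoticed mutation or second chromosome change, but a chance event would have to recur in three independent isolates. A repeatedly selected compensating change is more plausible, and would make 0.6 an understatement of the cost.

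You could conclude that, in this collection under these conditions, the cost of a gain generally rises with the amount of added DNA, reducing colony growth by about 5–50%. One short chromosome costs far more than its length predicts, pointing to particular dosage-sensitive genes. If it is chromosome VI, TUB2 is the obvious candidate, which you could test by deleting the extra copy.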